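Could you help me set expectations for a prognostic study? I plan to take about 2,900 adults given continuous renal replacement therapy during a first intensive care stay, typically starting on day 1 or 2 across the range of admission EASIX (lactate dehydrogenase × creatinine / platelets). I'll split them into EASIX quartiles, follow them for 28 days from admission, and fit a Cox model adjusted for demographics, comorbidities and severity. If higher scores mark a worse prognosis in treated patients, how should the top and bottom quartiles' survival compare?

If this study gave a misleading answer despite sound adjustment, the likeliest hidden step would be the clock. Follow-up starts at admission, yet everyone must survive until therapy begins, so the intervening time is guaranteed survival. To create or reverse a gradient, that interval would have to differ substantially between quartiles, for example if low scorers started a week later. Here therapy typically starts on day 1 or 2 across the EASIX range, so the guaranteed time is short and similar. Entering patients into the risk set at therapy initiation is an easy check and should change little.

Patients who die before treatment are also absent, and they may disproportionately have high scores. That limits extension to all intensive care admissions, but the question concerns treated patients, so it does not undermine this comparison.

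The top quartile should therefore have lower 28-day survival than the bottom quartile, with its Kaplan–Meier curve falling faster after the first day or two and a hazard ratio above 1. Adjustment will probably shrink that ratio, because severity scores overlap with creatinine and platelets. Its size cannot be predicted from the design, and it should be read as a prognostic association among patients who receive the therapy.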